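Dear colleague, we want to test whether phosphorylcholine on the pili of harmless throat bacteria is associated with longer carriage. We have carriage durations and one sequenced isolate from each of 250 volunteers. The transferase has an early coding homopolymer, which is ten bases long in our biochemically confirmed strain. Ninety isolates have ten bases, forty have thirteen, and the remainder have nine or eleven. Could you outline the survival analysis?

The usual approach would compare all 130 in-frame isolates with the rest, but forty of those encode an enzyme you have never seen work. Their extra codon could abolish activity, and mixing inactive isolates into the active group could dilute a real association. Such sensitivity is established for only one enzyme, so coding them OFF would also be a guess.

1. Store frame and function separately. Code ten as ON if the gene otherwise matches, nine and eleven as OFF, and thirteen as missing. Predicted prevalence is currently 36% to 52%.
2. Before final modelling, test several unrelated thirteen-base isolates alongside active and frameshifted controls. Use denatured pilin, since nearby sugars can hide the antibody target on whole cells. Confirm pilin expression and tract length in those cultures.
3. Recode thirteen as ON if the modification is consistently found, or OFF if it is consistently undetectable. If results are mixed, inspect the other pathway genes.
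4. Fit your survival model using function as the predictor. Label any earlier fit as provisional, and state that it omits forty unresolved isolates.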